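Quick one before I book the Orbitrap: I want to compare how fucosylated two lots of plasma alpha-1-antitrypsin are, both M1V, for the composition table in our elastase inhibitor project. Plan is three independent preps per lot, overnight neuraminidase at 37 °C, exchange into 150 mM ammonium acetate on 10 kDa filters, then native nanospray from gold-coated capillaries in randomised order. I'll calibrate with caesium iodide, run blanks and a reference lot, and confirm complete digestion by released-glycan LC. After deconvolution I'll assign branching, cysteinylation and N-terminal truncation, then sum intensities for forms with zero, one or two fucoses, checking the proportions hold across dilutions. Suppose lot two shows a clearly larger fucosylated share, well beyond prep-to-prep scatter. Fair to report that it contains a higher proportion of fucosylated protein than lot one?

An intact mass measurement recognises fucose only as an extra 146 Da, so the comparison turns on whether anything else differing between the lots could occupy or obscure those positions.

The closest mimic is sialic acid, since one residue at 291 Da is nearly indistinguishable from two fucoses at 292 Da on a protein this size. Your neuraminidase step removes it, and released-glycan LC checks that it has gone. Sequence variation could also mislead, because the 28 Da difference between M1V and M1A, added to 119 Da for cysteinylation, lands almost on one fucose. With both lots being M1V, that coincidence does not apply.

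An extra antenna adds 365 Da and the usual N-terminal truncation removes about 526 Da, and you are assigning both before summing. Two extra antennae do match five fucoses, but that lies outside your range of zero to two. Glycation adds 162 Da, while a sodium adduct on a cysteinylated form adds about 141 Da. Both should be distinguishable from fucose in well-desolvated Orbitrap spectra, and salt adducts would be unlikely to track one lot consistently through independent buffer exchanges. Methionine oxidation moves peaks in 16 Da steps and would affect forms with and without fucose alike. An unfucosylated sample therefore has no obvious way to produce a convincing fucose series here.

Response bias is also a small risk. One neutral sugar barely changes the ionisation or filter retention of a roughly 50 kDa folded protein, and any remaining bias should be similar in both lots. Your dilution check addresses concentration effects, while the reference lot and run order cover drift.

I would go ahead as planned. Given a difference well beyond preparation scatter, I am fairly confident you can report that lot two contains a higher proportion of fucosylated protein. The table values are relative intensities of desialylated forms carrying at least one fucose, which is the right measure for that claim about these two lots.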